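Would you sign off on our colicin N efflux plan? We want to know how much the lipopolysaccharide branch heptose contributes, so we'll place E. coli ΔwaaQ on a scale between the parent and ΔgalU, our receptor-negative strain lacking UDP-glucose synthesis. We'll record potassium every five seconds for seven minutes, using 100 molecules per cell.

Your zero is inferred from a missing upstream enzyme. Removing a main source often leaves a minor one, and large numbers can make that significant. A high-copy T7 plasmid, for instance, yields protein even without T7 polymerase, possibly using the host's instead.

Among a million lipopolysaccharide molecules, ΔgalU probably completes enough to bind your dose. Your zero would be so high that ΔwaaQ could fall below it.

So I can't sign yet. Supply and transferase deletions differ: ΔgalU gives nearly parental efflux, whereas ΔwaaG and ΔwaaF give none. Growth misleads in both directions, making ΔgalU seem more resistant and ΔwaaQ more sensitive than efflux does. Anchor the scale with ΔwaaF, verify that it tracks untreated cells in three runs, and divide each drift-corrected initial slope by the parent's.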